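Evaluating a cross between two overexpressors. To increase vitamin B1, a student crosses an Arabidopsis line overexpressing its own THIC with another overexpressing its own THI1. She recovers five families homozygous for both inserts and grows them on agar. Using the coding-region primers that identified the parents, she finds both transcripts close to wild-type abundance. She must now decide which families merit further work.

All five remain candidates. Such plants can combine normal transcript totals with a more than tenfold rise in free thiamin. The likely explanation is repression of the resident genes, through a riboswitch for THIC and an unknown route for THI1.

She should amplify a transcribed region found only in each construct, then quantify thiamin, thiamin monophosphate and thiamin pyrophosphate separately by LC–MS/MS. Families with active transgenes and raised thiamin go forward, with free thiamin reported apart from total B1, which rises far less. Evidence for the repression is indirect, but assaying native-only untranslated regions would test it.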